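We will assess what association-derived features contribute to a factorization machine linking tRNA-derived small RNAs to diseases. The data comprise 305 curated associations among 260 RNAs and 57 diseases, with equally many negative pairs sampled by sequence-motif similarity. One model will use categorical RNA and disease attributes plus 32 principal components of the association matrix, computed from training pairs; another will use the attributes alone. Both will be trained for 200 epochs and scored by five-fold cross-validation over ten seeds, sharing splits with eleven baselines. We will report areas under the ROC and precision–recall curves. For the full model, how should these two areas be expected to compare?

The ROC area is insensitive to class proportions, whereas the precision–recall area has a chance level equal to the fraction of positives. With equal positives and negatives, both run from about 0.5 at chance to 1. Using ten folds instead of five would raise the training positives only from 244 to about 275. That might shift scores a little, but both areas would tend to move together, and every baseline shares the splits.

We therefore expect the full model's two areas to be similar, roughly within a few hundredths, with neither guaranteed to be higher. We will read both as performance on this balanced set of sampled pairs.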